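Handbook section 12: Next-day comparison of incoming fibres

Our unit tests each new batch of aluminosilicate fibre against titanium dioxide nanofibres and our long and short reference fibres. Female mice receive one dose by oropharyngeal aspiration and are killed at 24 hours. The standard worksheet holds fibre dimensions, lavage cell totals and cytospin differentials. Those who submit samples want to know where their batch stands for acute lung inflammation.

1. Assign histology mice to every treatment, vehicle included, for the same 24-hour endpoint. Counts alone can invert the order, possibly because lung congested by long fibres gives up few cells.

2. Record fibre number per dose, because equal masses need not contain equal numbers.

3. Lavage the remaining mice with three 0.8 mL volumes of cold saline, and multiply cell totals by the granulocyte fraction. Log recovery, since a poor return may help explain disagreement.

4. Never lavage the histology mice, as washing disturbs the cells you need to see. Inflate with 10% formalin and prepare 4 μm haematoxylin and eosin sections of all lobes, since one can miss focal lesions.

5. Score infiltrates, early granulomas and interstitial thickening blind, on an agreed scale, to keep expectations out.

6. Issue a rank only where both readouts concur. Mark badly damaged lungs with modest counts "unresolved" and supply both results, because the count probably runs low. Reserve "weak" for two low readouts.

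7. Confirm that the long reference registers both ways, and distrust the lavage order if only tissue responds. The bias is little studied, so check every run and never rescale counts.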